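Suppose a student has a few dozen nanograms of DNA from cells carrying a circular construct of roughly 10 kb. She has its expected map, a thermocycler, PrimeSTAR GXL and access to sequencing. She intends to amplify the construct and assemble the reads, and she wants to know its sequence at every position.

**1. Which way should her primers face, and why?**

They should face inward. Outward primers are the conventional choice, but they omit the interval between them and overwrite the sites they bind. A close inward pair looks as though it could only make a small fragment. With this enzyme on 8–11 kb circles, however, it also makes a product that starts at the forward primer, passes the reverse site, travels round the circle, passes the forward site and finishes at the reverse primer. That molecule has no gap.

**2. How does she carry it out?**

She chooses two non-overlapping sites in unique sequence, with the primers' 5′ ends about 130 bp apart. Each 10 µL reaction contains 1× GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and 2–4 ng DNA. After 30 seconds at 98°C, she runs 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

Her first run should compare this pair with an outward pair across a template dilution series. She should expect two bands from the inward pair, with the upper one perhaps slightly weaker than the outward product. She purifies the upper band from 0.7% agarose, sequences it, assembles de novo and joins the contigs into one circle.

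**3. What can she trust, and what should she do with each gel result?**

The consensus is accurate, but whether variants that mismatch a primer survive in the internal copies of its site is not established. She can try trimming terminal primer sequence, and she should confirm calls at those sites independently.

If both pairs fail to give a long band, she checks the template and tries longer extension. If only the outward pair succeeds, she uses it and covers its sites and gap with a separate short PCR. If the inward pair gives a band of about 10 kb, she sequences that band.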